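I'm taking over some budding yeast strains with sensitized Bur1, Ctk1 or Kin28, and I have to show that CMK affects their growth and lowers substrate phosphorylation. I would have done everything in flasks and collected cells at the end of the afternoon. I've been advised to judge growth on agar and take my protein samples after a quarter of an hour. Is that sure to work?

Yes, for these kinases in the background where it's established. My afternoon harvest would understate inhibition, since phosphorylation starts coming back within about one cell cycle in liquid. Early sampling gets ahead of that, and agar blocks sensitized Bur1 and Kin28 cells for days, while Ctk1 gives smaller colonies.

Other labs' results vary, so I'll check my strains against their parent, comparing both growth formats and blotting at 0, 15, 60 and 90 minutes. My defaults will be dilute spots on 10 µM CMK and harvests 15 minutes after a 20 µM dose.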